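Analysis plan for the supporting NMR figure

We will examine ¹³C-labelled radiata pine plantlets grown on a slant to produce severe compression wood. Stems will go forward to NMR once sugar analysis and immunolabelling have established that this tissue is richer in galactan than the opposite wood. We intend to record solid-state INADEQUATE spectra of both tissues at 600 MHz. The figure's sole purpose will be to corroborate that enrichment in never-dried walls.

INADEQUATE is sufficient for this purpose. In such wood it displays only part of the galactan pattern, which becomes a problem when every carbon must be assigned. That task would call for 30 ms cross-polarisation spin diffusion spectra, with opposite-wood slices subtracted. Here, two independent methods will have established the enrichment, and the backbone signals that INADEQUATE does show are enough to support them.

Both tissues will be acquired and processed with the same settings, and plotted at comparable contour levels relative to cellulose C4 at 89 ppm. We will then inspect the regions near 78.5 and 74.5 ppm, where the galactan signals are expected to be broad. Failure to trace the remaining carbons will not count against enrichment, because it occurs even when galactan is plentiful. Any amounts quoted in the text will come from the sugar analysis.

We will therefore proceed with INADEQUATE alone, and report extra compression-wood intensity at those two positions as corroboration.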